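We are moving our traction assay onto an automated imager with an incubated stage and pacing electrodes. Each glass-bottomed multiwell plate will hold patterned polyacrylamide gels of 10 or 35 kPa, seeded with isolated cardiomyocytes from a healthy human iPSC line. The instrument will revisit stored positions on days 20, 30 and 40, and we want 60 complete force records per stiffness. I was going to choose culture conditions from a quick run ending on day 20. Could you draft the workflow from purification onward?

Most people would purify in lactate and then put the cells back into glucose to recover. Your quick run would probably endorse that, because glucose makes them bigger and more forceful at day 20. The ranking can then reverse: glucose-fed cells lose strength and die sooner, above all on stiff gels, leaving the imager to revisit empty patterns.

Make the purification medium your maintenance medium. It can support isolated cells to day 40 without any glucose interval, possibly because it favors oxidative metabolism.

1. Prepare glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Apply it from roughly day 12 to day 16 to purify, and continue it thereafter.
2. Seed the wells around day 17 in this medium supplemented with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Withdraw both supplements 24 hours later.
3. Schedule exchanges of the lactate medium at two-day intervals through day 40.
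4. Calculate positions to store as complete records needed divided by expected retention. Only about a third may remain at 10 kPa, so store around 180. Allow more at 35 kPa, using a pilot to fix the number.
5. Image on your three dates while pacing at 1 Hz. Have the software flag cells that beat faster than the stimulus, which is more likely in stiff wells.
6. Export each cell's force as a ratio to its day 20 force. Summarize with geometric means to suit the roughly lognormal distribution, and export retention too, as dropout of weak cells can pass for improvement.

Support for this approach is limited, and experience elsewhere is mixed. Extend your quick run to day 40, with both media on both gels, before committing the remaining plates. Any fatty acid maturation medium would need its own full-length pilot against lactate.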